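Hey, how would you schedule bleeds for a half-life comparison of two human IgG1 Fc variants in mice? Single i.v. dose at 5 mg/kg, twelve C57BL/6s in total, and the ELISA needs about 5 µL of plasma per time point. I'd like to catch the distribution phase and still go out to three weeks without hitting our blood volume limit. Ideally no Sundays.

I'd dose on a Monday morning, with six mice per variant split into two subgroups of three:

1. Bleed everyone at 5 minutes to check the injection.
2. Bleed subgroup A at 1 hour and 24 hours, then on days 4, 10 and 17.
3. Bleed subgroup B at 6 hours and 48 hours, then on days 7, 14 and 18.
4. Bleed everyone terminally on day 21.

With dosing as day 0, that avoids weekends entirely. Take 20 µL into a heparinized capillary from the saphenous vein, away from the injection site, for about 8 to 10 µL of plasma. Six survival bleeds total 120 µL, roughly 8% of a 20 g mouse's blood volume and within the usual 10% allowance, but check your protocol. If it allows about 220 µL over three weeks, sample every mouse at every point for better individual fits.

Record actual times and fit each mouse's terminal slope from day 4 onward. A sudden drop after days 7 to 10 suggests anti-human antibodies, so set your exclusion rule beforehand.

If the variants differ in FcRn binding, use human FcRn mice such as Tg32 on the same schedule if you can. Mouse FcRn binds human IgG1 differently and can misrank them.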